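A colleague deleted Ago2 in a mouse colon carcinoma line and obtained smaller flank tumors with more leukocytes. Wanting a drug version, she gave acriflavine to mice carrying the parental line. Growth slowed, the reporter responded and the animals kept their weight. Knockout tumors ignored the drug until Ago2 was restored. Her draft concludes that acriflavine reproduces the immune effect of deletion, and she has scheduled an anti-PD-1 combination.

**Review**

Her controls tie the growth effect to Ago2, but none measures immunity under treatment. Acriflavine also inhibits topoisomerases and reaches dividing immune precursors. She should be prepared for about half as many intratumoral leukocytes, and for a benefit that persists without T and B cells. That expectation rests on one model at one dose, and reports elsewhere are mixed, so she needs to test it here.

I would postpone the combination and request two things. First, she should count CD45+ cells and subsets per milligram near treatment day five and later. Any decline calls for counts in blood, spleen and dosed knockout tumors, where losses would indicate action beyond cancer-cell Ago2.

Second, she should repeat both growth comparisons in immunocompetent and Rag2-deficient mice, divide each intervention's mean volume by its control's, and test the intervention-by-host interaction on log volumes. A ratio nearing 1 only in deficient mice indicates reliance on adaptive immunity.

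Unless drug and deletion agree on both tests, she should argue mechanism from the genetics and try another inhibitor.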